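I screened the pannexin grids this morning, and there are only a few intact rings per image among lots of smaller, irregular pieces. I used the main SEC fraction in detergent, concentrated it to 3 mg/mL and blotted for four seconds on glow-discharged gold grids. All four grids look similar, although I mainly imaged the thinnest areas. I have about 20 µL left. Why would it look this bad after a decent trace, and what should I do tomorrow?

My best bet is that the channels are coming apart in very thin ice or at the air-water interface. That fits a decent trace, and I mostly imaged where damage would be worst. Next most likely is dissociation during concentration or storage, since the concentrator can also enrich detergent. Less likely, the oligomer was already marginal and the micelle disguised a mixed SEC peak.

Tomorrow, in order:

1. Rescreen the existing grids in thicker ice and near hole edges, which costs no sample. More rings there would implicate thin ice, and I may be able to collect. A few hundred movies and quick 2D classification should show whether some pieces are really side views or empty micelles.

2. Use 1 µL for negative stain, diluted to about 0.02 mg/mL in SEC buffer with detergent, alongside any unconcentrated fraction. Rings in both point to freezing, damage only in the concentrate points to concentration, and damage in both suggests the prep or its age. If stain is ambiguous, run 2 µL diluted on analytical SEC with tryptophan fluorescence.

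3. If the stock is intact, spin it cold for ten minutes and freeze four grids at 3 µL each, 4 °C and 100% humidity. I'll blot two for 2 and 3 seconds with no wait, then repeat with about 0.5 mM fluorinated octyl maltoside added just before freezing to protect against the interface. With the remainder, I can try graphene oxide or thin carbon at roughly 0.2 mg/mL.

4. If the stock is broken, skip freezing and make a fresh prep. I'll compare GDN and LMNG/CHS, use a 100 kDa concentrator with mixing between short spins, and freeze on the day of SEC. Loading the column more concentrated will reduce the concentration needed afterward. Nanodiscs are the fallback.

Tonight the 20 µL stays on ice, since a freeze-thaw would add another variable.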